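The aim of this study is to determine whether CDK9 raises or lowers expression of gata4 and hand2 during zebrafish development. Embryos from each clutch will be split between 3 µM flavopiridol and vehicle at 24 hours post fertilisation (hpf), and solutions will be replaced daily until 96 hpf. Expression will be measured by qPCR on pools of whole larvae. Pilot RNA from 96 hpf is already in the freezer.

A quick analysis of the pilot would call any elevated gene repressed by CDK9, and could have the sign wrong. Despite daily replacement of flavopiridol, Ser2 phosphorylation on RNA polymerase II can regain control levels by 96 hpf. Over that period, Cdk9 protein can increase and an early deficit in gata4 can become an excess. Our primary result will therefore come from early samples with verified inhibition.

**Sampling.** Both groups will supply RNA and protein at 26, 30, 48, 72 and 96 hpf.

**Target activity.** Blots will measure phospho-Ser2, Cdk9, a loading control and, if an antibody is suitable, total polymerase II. Phospho-Ser2 will be normalised to total polymerase. If only the loading control is available, we will state that phosphorylation cannot be separated from polymerase abundance. For each clutch and age, we will calculate R = normalised treated signal / normalised vehicle signal.

**Primary result.** Each gene's direction will be assigned at the earliest time when R is clearly below one. A decrease then will suggest that CDK9 promotes expression, and an increase will suggest that it restrains expression.

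**Later samples.** A return of R towards one will suggest adaptation, with rising Cdk9 counted only as supporting evidence. Expression reversals will be classed as possible rebound whatever the value of R, because human cancer cells treated with other CDK inhibitors can recover a transcript within a day under continued suppression. Lasting heart defects will not count as proof of inhibition.

**Genetic check.** We will compare the directions with a cdk9 knockdown and quantify the remaining protein. An unchanged transcript will be inconclusive if most of the protein survives.

**Reporting.** If only late samples are usable, we will describe a response to prolonged exposure and note possible kinase recovery and compensation. Prior evidence on timing is sparse, so we will rely on our own series. This design cannot establish direct regulation, show that recovery causes a rebound, or show that the heart follows the whole larva. Flavopiridol's other kinase targets may also contribute.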